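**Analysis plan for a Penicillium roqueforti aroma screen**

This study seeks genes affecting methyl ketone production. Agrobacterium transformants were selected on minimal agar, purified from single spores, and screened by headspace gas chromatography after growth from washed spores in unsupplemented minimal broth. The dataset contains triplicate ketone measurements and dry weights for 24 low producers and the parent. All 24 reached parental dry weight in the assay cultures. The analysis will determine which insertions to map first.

We will rank the strains by methyl ketone output per unit dry weight relative to the parent, reporting confidence intervals. Such a ranking can mislead when nutrient-requiring mutants survive selection, possibly supported by neighbouring cells, and then fail to grow during screening. Here every purified hit reached normal biomass without supplements, so starvation does not explain the low output and no nutrient rescue stage is needed. We will map insertions in the strains with the largest consistent reductions and confirm the responsible genes by complementation.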